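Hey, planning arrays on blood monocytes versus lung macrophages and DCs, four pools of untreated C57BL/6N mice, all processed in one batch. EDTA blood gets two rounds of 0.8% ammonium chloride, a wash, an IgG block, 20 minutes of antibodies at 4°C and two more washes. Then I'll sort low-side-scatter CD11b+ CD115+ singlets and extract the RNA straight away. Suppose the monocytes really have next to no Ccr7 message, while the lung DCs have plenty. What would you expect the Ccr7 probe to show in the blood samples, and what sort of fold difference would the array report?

Let's ask what could put Ccr7 message into our blood tubes. T and B cells carry it, but they would have to pass both the CD11b and CD115 gates, and singlet gating removes most that are stuck to monocytes. Neutrophils and natural killer cells can be CD11b positive, but they lack appreciable CD115, and low side scatter further excludes neutrophils. At roughly 1% lymphocyte carryover, even with as much Ccr7 per unit RNA as the DCs, we would still have about a hundredfold difference. Erasing the contrast would take a grossly failed sort.

Next we consider the array itself. A probe without target still gives some fluorescence, so our denominator will be the background level. That compresses the ratio, but it won't hide an abundant DC transcript.

We should therefore expect Ccr7 at or near background in all four blood pools, probably flagged as undetected, and a strong signal in lung DCs. As a rough estimate, the array will report a difference of tens of fold, perhaps a hundredfold, depending on the platform and background correction. We can proceed as planned and describe Ccr7 as undetected in monocytes, treating the fold change as a likely underestimate.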